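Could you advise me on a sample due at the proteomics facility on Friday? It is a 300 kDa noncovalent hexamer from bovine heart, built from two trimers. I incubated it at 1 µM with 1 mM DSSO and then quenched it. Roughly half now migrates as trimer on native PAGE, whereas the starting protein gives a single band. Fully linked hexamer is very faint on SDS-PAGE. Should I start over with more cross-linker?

Keep the batch until you have examined it by size-exclusion chromatography. Modified trimers can stay paired in solution and separate only as they travel through the gel. This is documented too narrowly to predict for your protein, but it is quick to check.

Choose a column that resolves 300 kDa from both 150 and 600 kDa, and equilibrate it in physiological buffer. Inject the starting protein, then the quenched sample at a similar concentration. Judge against the starting protein's peak, since shape can make calibration standards misleading.

If the profiles agree, collect the hexamer for Friday, even if it produces trimers on native PAGE again. If you find aggregates or real trimers, take only the well-resolved hexamer fractions. Start over only if those contain too little protein. Should the untreated hexamer break up during the run, use another solution method, such as analytical ultracentrifugation, at 1 µM.

Don't raise the dose merely to strengthen that faint SDS band. A narrow or lysine-free interface offers little to bridge, and your sample can still yield useful links within each trimer.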